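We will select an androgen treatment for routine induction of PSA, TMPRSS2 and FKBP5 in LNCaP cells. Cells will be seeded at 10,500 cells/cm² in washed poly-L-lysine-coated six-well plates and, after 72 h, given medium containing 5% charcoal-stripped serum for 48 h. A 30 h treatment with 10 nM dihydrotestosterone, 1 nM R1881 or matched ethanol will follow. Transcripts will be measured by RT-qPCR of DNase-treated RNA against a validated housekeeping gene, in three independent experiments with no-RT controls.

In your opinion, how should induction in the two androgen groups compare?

Your cells will spend three days attaching and growing, then two days in stripped serum, during which androgen receptor activity and the three transcripts will fall. They should still be subconfluent and responsive when hormone arrives. Both 10 nM DHT and 1 nM R1881 will initially give near-maximal receptor activation, and the LNCaP mutant receptor responds well to both.

The main difference comes over the following hours. LNCaP cells inactivate DHT, largely by glucuronidation, whereas R1881 is much more stable. For that to separate the groups substantially, DHT would have to fall to around a tenth of a nanomolar early enough for the induced transcripts to decay. You are starting roughly a hundredfold above that, with only about 100,000 cells seeded per well and probably a few hundred thousand at treatment. Even an illustrative six-hour half-life would leave about 0.3 nM at harvest, and the mRNA present then reflects many preceding hours of transcription. Depletion could trim the DHT response, but it would matter much more with a lower dose, dense cultures or several days without replenishment.

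I also considered whether the coating could alter receptor activity through adhesion signalling. Poly-L-lysine holds cells mainly by charge, you are washing off the excess, and every group sits on the same surface. It would have to affect the response to one agonist selectively to change your comparison, and there is little reason to expect that.

I would expect strong and broadly comparable induction of all three genes with the two androgens, with no tenfold advantage from the higher DHT concentration. The fold changes will differ between genes, and R1881 may be slightly ahead, but either treatment should serve for routine 30 h induction. You can choose on availability, or favour R1881 if you expect to extend the treatment later.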